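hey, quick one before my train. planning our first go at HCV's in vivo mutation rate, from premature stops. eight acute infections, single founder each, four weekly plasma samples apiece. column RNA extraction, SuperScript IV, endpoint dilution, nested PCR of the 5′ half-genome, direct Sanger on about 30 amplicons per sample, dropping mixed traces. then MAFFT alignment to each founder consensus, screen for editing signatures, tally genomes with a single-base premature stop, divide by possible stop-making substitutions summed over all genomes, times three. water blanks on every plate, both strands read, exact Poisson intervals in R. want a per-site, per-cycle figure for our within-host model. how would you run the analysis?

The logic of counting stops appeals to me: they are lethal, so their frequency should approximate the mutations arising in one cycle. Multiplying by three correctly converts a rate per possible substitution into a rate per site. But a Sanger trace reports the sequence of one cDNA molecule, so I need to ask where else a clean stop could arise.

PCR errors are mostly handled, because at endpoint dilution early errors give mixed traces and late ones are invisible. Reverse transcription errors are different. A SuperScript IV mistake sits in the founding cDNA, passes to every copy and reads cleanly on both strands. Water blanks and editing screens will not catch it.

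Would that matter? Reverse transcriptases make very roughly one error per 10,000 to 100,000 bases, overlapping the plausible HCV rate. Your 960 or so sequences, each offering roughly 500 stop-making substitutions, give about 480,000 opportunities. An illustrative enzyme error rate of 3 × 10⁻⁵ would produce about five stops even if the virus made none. The actual contribution is unknown and these data cannot remove it, so it belongs in the report as an upward bias. There is another source of clean stops, though: could one be inherited? Lethality is an assumption, and a truncated genome sharing a cell with intact ones might borrow their proteins and propagate. Your tally would then treat every sampled descendant as a fresh mutation. With so few stops overall, even one lineage seen three or four times would noticeably inflate the rate.

This bias leaves a trace. Fresh errors should scatter across some 500 possible substitutions, so among only 120 genomes from one host, two should hardly ever coincide outside a hotspot. Inherited stops match exactly and may return in later weeks.

I would therefore change the numerator. After setting aside any editing targets for separate analysis, combine all time points for each host and count each distinct stop substitution once, summing over the eight hosts to get N. Leave every genome, identical or not, in the opportunity total T. Use 3N/T with its exact Poisson interval, and give the per-genome tally only as a sensitivity check.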